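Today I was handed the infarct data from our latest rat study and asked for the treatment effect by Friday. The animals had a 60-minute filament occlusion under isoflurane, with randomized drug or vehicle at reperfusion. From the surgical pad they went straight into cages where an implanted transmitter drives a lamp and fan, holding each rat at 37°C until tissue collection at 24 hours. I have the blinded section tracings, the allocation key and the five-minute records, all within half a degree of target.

What could make this comparison misleading? I would worry if the rats had woken in unheated cages near 21°C. Temperature regulation lags behind recovery from isoflurane, and animals can sink to around 34.5°C before anyone takes a routine reading. I would then be measuring the drug in cooled brains, even if the groups matched.

Here, though, feedback control continued from surgery to collection. The records are frequent enough to reveal an early trough, and they show normal absolute values throughout. There was no unwarmed recovery, so I can go ahead with the standard analysis.

I will correct each section for swelling by subtracting the surviving area of the injured hemisphere from the area of the opposite hemisphere. Summing those areas and multiplying by section spacing gives one volume per rat. Then I will apply the preset exclusions, open the key, and report the difference between group means with a 95% confidence interval, listing deaths by group. One sentence will document normothermia. I see no reason to request another cohort.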